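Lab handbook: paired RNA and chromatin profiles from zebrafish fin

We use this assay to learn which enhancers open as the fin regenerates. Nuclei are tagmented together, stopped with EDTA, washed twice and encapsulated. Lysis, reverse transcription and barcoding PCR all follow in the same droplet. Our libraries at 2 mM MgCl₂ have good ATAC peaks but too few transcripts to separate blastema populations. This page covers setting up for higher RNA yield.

Prepare the master mix before encapsulation. Amounts are final droplet concentrations.

1. Use 4 mM MgCl₂, together with steps 2 and 3. Alone, it improves RNA recovery but lowers the ATAC fraction of reads in peaks (FRiP), apparently because Tn5 and free adapters survive the stop and washes.
2. Add 1 µM decoy duplex DNA that our primers cannot amplify. It should occupy reactivated Tn5 that would otherwise cut DNA released at lysis.
3. Add 0.5 µM oligonucleotide complementary to the Tn5 adapter, to suppress priming by free adapters. Order it 3′-blocked so that it cannot be extended itself.
4. Reverse-transcribe at 42°C for 90 minutes, since longer incubations also cost FRiP. Fill the Tn5 gaps before the first denaturation so that fragments can amplify.
5. Validate on fin, because the evidence comes from mouse. Divide one preparation among 2 mM, plain 4 mM, and 4 mM with decoy, blocker or both. At matched depth, look for FRiP near the 2 mM value and RNA UMIs per nucleus equal to plain 4 mM.
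6. Retitrate whenever Tn5 load or primers change, since the blocker could inhibit barcoding.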